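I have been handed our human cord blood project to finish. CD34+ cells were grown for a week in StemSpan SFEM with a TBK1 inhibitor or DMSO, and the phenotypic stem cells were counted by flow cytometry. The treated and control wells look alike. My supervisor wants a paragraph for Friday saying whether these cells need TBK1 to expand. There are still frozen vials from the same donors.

I can't write "dispensable" yet. TBK1 feeds basal interferon signaling, and albumin-containing SFEM encourages differentiation and inflammatory cytokines that may substitute for that signal, even at higher drug doses. I'll split each donor between vehicle and inhibitor in both SFEM and a low-inflammation, albumin-free polyvinyl alcohol (PVA) medium suited to human cells. Then I'll compare treated-to-vehicle ratios of absolute stem cell counts. A consistently lower ratio in PVA would mean SFEM hid an effect. This masking is known from mouse cells and may not carry over, so I need the comparison to tell me.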